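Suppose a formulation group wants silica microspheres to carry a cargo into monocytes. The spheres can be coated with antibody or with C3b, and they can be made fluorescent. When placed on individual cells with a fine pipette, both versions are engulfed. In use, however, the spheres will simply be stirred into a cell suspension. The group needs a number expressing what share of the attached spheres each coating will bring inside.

Placement may itself encourage engulfment and conceal a weak coating, so test these monocytes by free mixing, at matched densities below saturating uptake.

Let U be the background-subtracted mean fluorescence of all monocytes, and f the fraction from internal spheres. An external quencher, added on ice, spares those but dims the rest to a proportion r, measured on free spheres. Assuming uptake preserves brightness, the quenched mean is Q = fU + r(1 − f)U. Therefore f = (Q/U − r)/(1 − r). Rank coatings by f, leaving pipettes to reveal how spheres enter.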